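Chromatin researchers might reasonably assume that finding the protein MPP8 on DNA means finding HUSH, the gene-silencing complex to which it belongs. But MPP8 also binds independently, and its signal can climb where HUSH is being lost. Only the defining subunit, TASOR, settles the matter. Belonging to something does not make a marker exclusive to it.

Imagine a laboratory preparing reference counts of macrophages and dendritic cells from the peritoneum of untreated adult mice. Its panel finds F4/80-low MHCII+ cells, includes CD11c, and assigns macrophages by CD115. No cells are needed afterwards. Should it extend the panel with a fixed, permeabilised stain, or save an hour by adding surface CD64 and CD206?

Here again one molecule stands for a whole identity, so anything else bearing it will be counted under the wrong name. CD115 is the counterpart of MPP8. Among cells that also carry CD11c, it marks both monocyte-derived macrophages and apparent conventional dendritic cells. The reference values would have too many of the former and equally too few of the latter.

No analogy can say which second marker works. In this cavity, CD64 does not separate the two and CD206 does so only partly, whereas the intracellular protein RELMα marks the monocyte-derived cells. The laboratory should therefore spend the hour. It should stain surfaces cold, fix, permeabilise and add anti-RELMα, with a matched tube lacking that antibody to define background. In every mouse, CD115+ CD11c+ cells with RELMα then count as macrophages, and those without it as dendritic cells.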